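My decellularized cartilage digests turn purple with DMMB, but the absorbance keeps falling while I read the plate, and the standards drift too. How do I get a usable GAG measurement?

The likeliest cause is precipitation of the GAG and dye complex. It starts aggregating as soon as it forms, so some fading is normal, and drifting standards point to the assay rather than your digests. The fix is to keep the GAG low and read every well at the same short delay.

Put 20 µL of sample or standard in each well, and have the reader ready before adding 200 µL of DMMB with a multichannel. Shake for about five seconds and read at 525 nm within a minute. Do only two or three columns at a time, each run with its own standards. Prolonged mixing speeds aggregation, and reverse pipetting helps avoid bubbles.

Use chondroitin sulfate at about 0 to 50 µg/mL in the same papain buffer as the samples, keeping only the linear part. Even decellularized cartilage can be far above that range, so try 1:10, 1:50 and 1:200 in that buffer. Trust the result when two dilutions within range agree after correction and a spike recovers at about 80 to 120%.

To check the timing, read a blank, a middle standard and the top standard every 30 seconds for ten minutes. If the top falls fastest, perhaps with purple specks, it is precipitation. If the blank also falls appreciably, remake the dye. A usual recipe is 16 mg DMMB, 3.04 g glycine and 2.37 g NaCl per litre, adjusted to pH 3 with HCl and stored dark at room temperature.

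Once readings are repeatable, consider interference. Residual SDS reacts with DMMB, so if you used it, wash thoroughly and test the final rinse. DNA and hyaluronan can also inflate low readings, which dye at pH 1.5 largely prevents. Report sulfated GAG per mg dry weight alongside native cartilage.

If you still cannot read quickly enough, use a Blyscan kit, which deliberately pellets the complex and releases the dye to give a much steadier colour.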